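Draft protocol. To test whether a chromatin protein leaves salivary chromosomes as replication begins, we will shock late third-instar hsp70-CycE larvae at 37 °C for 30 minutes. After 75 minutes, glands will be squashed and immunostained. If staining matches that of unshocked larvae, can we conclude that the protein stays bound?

Comments. The draft assumes that a strong trigger guarantees a prompt response, but excess force can undo a treatment's purpose. Spinning blood clears platelets that inflate a plasma lipid reading, yet spinning harder raises it again, possibly by compressing red cells.

Here the excess is heat. Most nuclei will not have begun replicating at 75 minutes, so a protein that does leave could appear to stay. A 37 °C shock postpones and spreads entry, probably because cells escape a transcription block unevenly, whereas 35 °C confines entry to roughly 20 minutes.

1. Select larvae nearing pupation, when natural replication has mostly finished.
2. Give 30 minutes at 35 °C, then return them to room temperature.
3. Dissect 70–90 minutes later.
4. Add EdU for 7–10 minutes before fixing, and judge binding in nuclei with early patterns.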